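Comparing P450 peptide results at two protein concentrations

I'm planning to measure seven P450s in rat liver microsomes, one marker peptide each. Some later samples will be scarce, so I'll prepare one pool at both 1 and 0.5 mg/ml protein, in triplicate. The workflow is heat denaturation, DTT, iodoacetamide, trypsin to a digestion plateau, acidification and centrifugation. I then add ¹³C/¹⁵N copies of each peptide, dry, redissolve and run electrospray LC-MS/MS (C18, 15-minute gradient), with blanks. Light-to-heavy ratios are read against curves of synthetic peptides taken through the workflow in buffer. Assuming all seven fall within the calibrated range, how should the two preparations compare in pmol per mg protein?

I'll start with what halving the protein should do. For equal volumes and the same heavy spike, the 0.5 mg/ml preparation yields half as much of each marker and half the light-to-heavy ratio. Dividing by half the protein then restores the same value, unless recovery or response depends on concentration.

Ion suppression is one candidate, since the digests contain lipids and other peptides that the buffer calibrators lack, and one contains twice as much as the other. It could change raw peak areas considerably. But each ¹³C/¹⁵N standard coelutes with its marker and ionises the same way, so both are suppressed by the same factor. To bias the ratio, I'd need an interference in just one channel, or suppression severe enough to push a peak towards the noise. Neither is a likely general problem for in-range peptides measured by MS/MS, and inconsistent transition ratios or very weak heavy peaks would reveal them.

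What about the steps before the standards go in? Incomplete release, adsorption or loss into the acid pellet would escape their correction. Digesting to a plateau largely removes differences in digestion rate, though it doesn't prove complete release. Any constant fractional shortfall would affect both preparations equally, as would a slope error from losing calibrator peptide in buffer. To separate the results, recovery would have to change by roughly 15–20% over a mere twofold dilution. With plenty of digest to act as carrier at either concentration, I think that is unlikely.

I therefore expect the two preparations to give the same pmol per mg for all seven P450s, within ordinary assay scatter of roughly 10–20%. The dilute preparation should read half as much in pmol per ml, perhaps with more noise for the least abundant enzymes. That agreement would support using 0.5 mg/ml for the scarce samples.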